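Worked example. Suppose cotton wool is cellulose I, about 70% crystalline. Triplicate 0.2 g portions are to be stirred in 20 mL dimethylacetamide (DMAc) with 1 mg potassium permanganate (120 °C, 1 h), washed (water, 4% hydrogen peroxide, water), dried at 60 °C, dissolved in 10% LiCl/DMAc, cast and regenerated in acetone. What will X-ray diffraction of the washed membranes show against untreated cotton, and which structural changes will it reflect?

X-ray diffraction reports how regularly cellulose chains are packed. In native cotton they lie parallel in cellulose I crystallites, giving peaks near 2θ = 14.8°, 16.5° and 22.7° with copper Kα radiation. LiCl/DMAc dissolves cellulose because chloride binds its hydroxyl groups, breaking the hydrogen bonds between chains. Once separated, the chains do not return to cellulose I. They either pack as the more stable cellulose II or stay disordered, and rapid precipitation in acetone favours disorder. Washing in water allows some cellulose II ordering.

Might the pretreatment already have changed the lattice? To do so, it would have to penetrate the crystallites or react with a substantial share of the cellulose. Hot DMAc without LiCl swells the accessible regions but leaves the crystallites intact, and 120 °C is far too low to transform them thermally. The permanganate amounts to about 6 µmol against 1,200 µmol of glucose units, or roughly one per 200. It can oxidise some exposed sites and shorten chains, but cannot rearrange the bulk crystal structure. The peroxide wash, which clears manganese dioxide, likewise acts on accessible surfaces. The cotton therefore enters the dissolution step as cellulose I, with close to its original crystallinity.

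The membranes will have lost the sharp 22.7° peak and the 14.8°/16.5° pair seen in untreated cotton. In their place will be a broad, weaker maximum around 20–22°, possibly with a small feature near 12°. The cellulose II reflections near 20° and 22° will probably be merged. Crystallinity will be well below the starting 70%, with the exact figure depending on washing, drying and the fitting method.

This pattern reflects destruction of the native cellulose I lattice during dissolution, followed by regeneration as largely amorphous cellulose containing small, imperfect cellulose II domains.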